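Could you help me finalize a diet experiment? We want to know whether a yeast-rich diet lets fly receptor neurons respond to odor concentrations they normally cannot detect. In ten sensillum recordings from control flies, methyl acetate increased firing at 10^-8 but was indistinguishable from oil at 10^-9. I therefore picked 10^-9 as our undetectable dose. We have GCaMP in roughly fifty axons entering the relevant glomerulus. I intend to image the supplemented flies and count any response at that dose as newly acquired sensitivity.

Image control flies at 10^-9 and below before calling any dose undetectable. They may well respond already, in which case your design would credit the diet with a difference created by switching instruments. A glomerular measurement combines fifty axons per puff, five times as many neurons as your whole electrode set, and can expose an increase buried in spontaneous spiking.

1. Use the confidence interval at 10^-9 as an upper limit on the rate increase. Choose a plausible value, Δr, within it by extending your dose-response curve downward.
2. Measure the standard deviation of firing rate across trials, σ. For Poisson firing, use √(r/T), with baseline rate r and counting window T.
3. Calculate d′ = Δr√N/σ for N axons. If r were 9 Hz, T one second and Δr 1 Hz, one cell would give 0.33 and fifty about 2.4. Since 10^-8 already drives spikes, values like these predict a small control signal. Shared noise, weak labeling or poor optics could erase it.
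4. Draw one region around the glomerulus's labeled terminals, calculate ΔF/F, and average repeated puffs within each fly.
5. Test oil and a series from 10^-11 to 10^-7. Accept responses that exceed oil and grow with dose, and confirm them in projection neurons if possible. Evidence for the imaging advantage is limited and supplies no standard threshold shift, so locate the threshold on your own rig.
6. Collect both imaging and spike dose-response curves under both diets, including doses where firing is easy to measure.

Base the sensitivity claim on that last comparison. A shift toward lower doses in both curves supports it. If only calcium shifts, examine presynaptic inhibition, synapse number and terminal calcium regulation before proposing a hidden change in the antenna. Unchanged calcium would not settle the matter either, because firing can change while the terminal signal holds steady.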